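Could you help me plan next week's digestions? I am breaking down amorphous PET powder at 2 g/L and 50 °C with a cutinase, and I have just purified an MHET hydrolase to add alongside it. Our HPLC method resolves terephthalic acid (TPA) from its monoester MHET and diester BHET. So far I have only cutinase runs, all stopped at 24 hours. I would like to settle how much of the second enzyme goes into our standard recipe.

Decide when you will harvest, because the best dose depends on it. Even a little free MHET hydrolase can slow depolymerization from the start, whereas removing inhibitory MHET pays only once it would have accumulated. Conversion may therefore fall with dose at 24 hours, despite purer product, and peak at an intermediate dose only around 48 hours.

1. Fix the cutinase loading and add helper at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 to cutinase.
2. Sample at 12, 24, 36 and 48 hours, continuing if the curves are still converging.
3. Calculate conversion as 192.2 g/mol × total moles of TPA, MHET and BHET ÷ initial PET mass. Record purity separately as TPA's fraction of those moles.
4. Divide each conversion by the cutinase-only value at the same time. Values below one indicate net interference.
5. Choose the best dose at your harvest time, even if it is zero, and confirm it in a fresh series.

Findings differ between laboratories, so let these curves establish whether your pair shows a penalty and when it ends.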